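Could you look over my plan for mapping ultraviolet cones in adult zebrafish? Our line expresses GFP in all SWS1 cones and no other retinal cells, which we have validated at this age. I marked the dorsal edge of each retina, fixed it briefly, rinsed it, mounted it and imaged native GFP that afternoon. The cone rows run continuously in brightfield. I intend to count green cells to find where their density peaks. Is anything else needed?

Counting fluorescent cells is the standard approach, and it can mislead when the fluorescence comes from wholemount in situ hybridization. That processing appears to remove photoreceptors, giving low densities and displaced peaks. In that situation, you would identify the cone type with the probe and count it in an unhybridized eye.

Your signal is native GFP in tissue that was only fixed, rinsed and mounted. It never went through the harsh treatment, and your reporter already establishes identity. Go ahead and count the green cells.

Place about 200 systematic random sites over each retina and count with an optical fractionator, photoreceptor side up. Aim for a coefficient of error below 0.1, adding a finer grid where cells are most crowded. Divide each count by the frame area in mm², smooth with a Gaussian kernel matched to the grid spacing, and read the peak relative to your dorsal mark. Exclude dissection cuts as you normally would, and compare peak positions among fish. You do not need a second preparation.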